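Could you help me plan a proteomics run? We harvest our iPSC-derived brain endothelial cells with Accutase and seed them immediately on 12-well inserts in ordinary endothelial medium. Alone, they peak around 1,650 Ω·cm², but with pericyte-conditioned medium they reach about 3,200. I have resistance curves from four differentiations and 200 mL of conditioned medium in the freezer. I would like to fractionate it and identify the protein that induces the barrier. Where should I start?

Check what your assay detects before fractionating. Replating without ROCK inhibitor can halve resistance, even in fresh cells, and pericyte-conditioned medium restores it. You could be purifying something that relieves plating stress.

Split your next harvest, seeding half with 10 µM Y-27632. At 24 hours, change both compartments to drug-free medium, giving each half either conditioned or unconditioned endothelial medium. Follow resistance for a week in three differentiations, since lines may differ. Pursue an inducing protein if conditioned medium beats the inhibitor-treated control. If it only matches that control, your assay is detecting recovery.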